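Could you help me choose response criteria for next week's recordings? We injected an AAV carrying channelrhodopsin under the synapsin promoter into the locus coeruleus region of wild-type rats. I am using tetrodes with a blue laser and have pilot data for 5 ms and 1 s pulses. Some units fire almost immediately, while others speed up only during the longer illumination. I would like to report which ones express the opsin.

Use conventional short-latency criteria. They become too restrictive when opsin is confined to noradrenergic cells, which charge slowly and appear to inhibit their neighbours, although findings on that vary between labs and need local checking. Your synapsin promoter drives expression across neuron types, including nearby excitatory cells. A slow response could therefore be synaptic, which is exactly what timing rules are meant to exclude.

1. Deliver repeated 5 ms pulses, allowing firing to recover between them.
2. Measure each unit's first-spike latency, jitter and spike probability.
3. Fix cutoffs from your pilot before the main recordings. Reliable spikes within about 10 ms, with jitter of no more than a millisecond or two, are a common starting point.
4. Require evoked waveforms to match spontaneous ones, and test for light artefacts in opsin-free rats.
5. Report units that respond only to 1 s pulses as light-modulated, and leave them out of the tagged set.

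Finally, map expression alongside dopamine β-hydroxylase staining. With this promoter, even a prompt response does not establish that a cell is noradrenergic.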